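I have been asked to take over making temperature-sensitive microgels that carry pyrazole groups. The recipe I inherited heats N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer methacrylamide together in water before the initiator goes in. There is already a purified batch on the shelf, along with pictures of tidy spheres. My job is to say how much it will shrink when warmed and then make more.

My instinct says the faster methacrylamide forms a core and VCL wraps around it. But with hydrophobic groups so near the backbone, VCL may never join, and those tidy spheres could be unresponsive comonomer polymer.

So I need proton NMR on weighed, dry material with an internal standard. The pyrazole integral gives comonomer mass, and the remainder approximates VCL. Missing poly(VCL) peaks and equal sizes at 20 and 50 °C would indicate exclusion. I would then switch to a long-spacer methacrylate, or lessen the enrichment by adding comonomer about three minutes after initiation, and measure again.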